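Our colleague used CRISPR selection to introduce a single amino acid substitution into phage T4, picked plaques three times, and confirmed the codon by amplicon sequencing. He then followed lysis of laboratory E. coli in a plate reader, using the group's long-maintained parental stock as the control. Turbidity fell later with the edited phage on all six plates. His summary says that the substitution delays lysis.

The plates show that two stocks differ, but the cause remains open. A parent needs the same scrutiny as a repaired control: picking plaques fixes stray variants, passage adds others, and an amplicon misses nearly all of them. He should sequence the whole genomes of both lysates used, align them to one reference, and compare variants and their read fractions. If only the codon differs, his claim holds. Otherwise, he should test whether independently made mutants lyse late while several unedited strains do not. For now, he should report the delay and say that only the target was verified.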